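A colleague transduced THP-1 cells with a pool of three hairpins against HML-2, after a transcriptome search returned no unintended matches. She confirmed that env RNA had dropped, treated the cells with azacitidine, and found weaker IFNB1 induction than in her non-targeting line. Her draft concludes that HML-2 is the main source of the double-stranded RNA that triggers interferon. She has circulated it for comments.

The draft needs one more measurement above all, which is whether other endogenous retrovirus families went down as well. Retroviral double-stranded RNA stimulates interferon and NF-κB, and these can stimulate retroviral promoters in turn. HML-2 could thus start a wider decline while supplying little of the active RNA, and her search would still look clean. Evidence for this kind of decline is sparse, so she should check her own cells.

She should select roughly five expressed or drug-inducible families, including distant ones that her hairpins do not match. Lacking expression data, she could begin with HERV9NC, HERV4 and HERVK3. After aligning and clustering each family's copies, she should design primers to each cluster's most conserved stretch and verify that they cannot amplify HML-2.

Next she should split the pool and test each hairpin with and without azacitidine. The panel belongs on the same plate as HML-2, with no-reverse-transcriptase controls to expose genomic DNA. Each family's remaining fraction is 2^(−ΔΔCt), relative to reference genes and the non-targeting line. Only a confidence interval that excludes a meaningful reduction justifies calling a family spared.

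Should others fall, the conclusion becomes that interferon induction weakened with the reduction of several families after HML-2 was targeted. Should they stay level, she can claim specificity among the families examined.

Her claim about double-stranded RNA also calls for immunoprecipitating it and measuring each affected family against input. Strand-specific reverse transcription is needed too, since an ordinary env assay merges sense RNA with antisense RNA, which may be more abundant.

Finally, she could probe feedback, although the test is unvalidated. Blocking interferon or NF-κB in control cells should lower the other families, and restoring signaling in knockdown cells should lift them. Matching results from separate hairpins would argue against off-target silencing while leaving feedback open.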